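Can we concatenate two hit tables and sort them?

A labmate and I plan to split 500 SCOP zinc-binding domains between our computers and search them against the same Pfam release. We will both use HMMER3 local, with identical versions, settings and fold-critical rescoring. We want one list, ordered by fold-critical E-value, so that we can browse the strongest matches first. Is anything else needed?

Best answer: No, a plain sort is fine. Merging needs extra work when one table comes from HMMER2 glocal and the other from HMMER3 local. There, HMMER3's wrong hits look more significant after fold-critical rescoring, so each program needs its own calibrated cutoff.

Your tables will both come from HMMER3 with identical settings, which amounts to one search run in two halves. Ranking a single program's hits requires no calibration. Concatenate the tables, sort by increasing fold-critical E-value, and start browsing.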